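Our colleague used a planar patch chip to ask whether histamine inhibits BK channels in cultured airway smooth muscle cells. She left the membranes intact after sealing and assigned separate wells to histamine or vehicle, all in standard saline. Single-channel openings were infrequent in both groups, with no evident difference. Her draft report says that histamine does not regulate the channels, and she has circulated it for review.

The conclusion is premature. On a chip, just as under a pipette, an intact cell responds to histamine by raising calcium. That stimulates BK channels and can conceal simultaneous inhibition, especially when control activity is already near zero.

She should repeat the run with calcium held high beforehand. Give every well 1 µM ionomycin in saline containing 1.8 mM CaCl2, and record until consecutive segments agree. Then deliver histamine or vehicle without withdrawing ionomycin. For each cell, obtain NPo, the mean number of open channels, and calculate 1 − NPo(after addition)/NPo(ionomycin plateau). Inhibition should exceed any rundown in the vehicle wells.

Calcium removal is a poor substitute because it quiets the channels and could interrupt signaling through enzymes such as cytosolic phospholipase A2.

This design is extrapolated from limited vascular work. She should image calcium to exclude an additional rise, inspect unitary amplitudes for voltage drift, and check that a histamine antagonist prevents any decrease. The revised report should describe any inhibition as occurring under imposed high calcium.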